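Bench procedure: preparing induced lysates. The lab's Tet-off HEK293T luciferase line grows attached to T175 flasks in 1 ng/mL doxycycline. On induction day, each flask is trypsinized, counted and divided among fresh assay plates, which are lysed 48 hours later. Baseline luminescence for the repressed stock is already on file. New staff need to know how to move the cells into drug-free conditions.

Rinsing can cost yield when a fragile 293T layer must survive days of harvests, and such cultures are best just drained and refilled. This layer is being dissociated anyway, so wash normally.

1. Rinse gently with PBS to remove doxycycline and the serum that inhibits trypsin.
2. Trypsinize, quench with drug-free complete medium and pellet, so that the liquid can be discarded.
3. Wash the pellet once to reduce carryover.
4. Count and plate in drug-free medium, restoring doxycycline to control wells to provide a repressed baseline.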